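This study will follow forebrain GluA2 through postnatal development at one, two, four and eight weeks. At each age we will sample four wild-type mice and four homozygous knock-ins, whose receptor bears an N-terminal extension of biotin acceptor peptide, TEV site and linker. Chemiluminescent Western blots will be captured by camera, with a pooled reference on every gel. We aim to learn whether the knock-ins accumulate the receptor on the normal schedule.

**Primary measure.** Abundance will be taken from samples whose tag has been removed. The intact extension makes GluA2 appear as a diffuse doublet with reduced signal, while cleavage yields a single band as strong as wild type. Undigested material could thus pass for delayed development. The cause is undetermined, and we will not assume that the distortion is equal at every age.

**Processing.** Lysates will be kept unheated and free of SDS and iodoacetamide. Each, regardless of genotype, will supply a TEV aliquot and a vehicle aliquot, held at 30°C for 1 hour. Pilot digests will begin at 1:50 enzyme to protein by mass, pH 8, with 1 mM DTT. After denaturation, the four conditions for each age will share a gel and be probed for a retained epitope.

**Acceptance.** We will repeat digestion unless it produces one band near wild-type size, abolishes anti-tag signal and spares wild type.

**Estimation.** Linear-range signal, including smears, will be normalized to loading and the reference. Conclusions at each age will follow the cleaved genotype ratio and its confidence interval.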